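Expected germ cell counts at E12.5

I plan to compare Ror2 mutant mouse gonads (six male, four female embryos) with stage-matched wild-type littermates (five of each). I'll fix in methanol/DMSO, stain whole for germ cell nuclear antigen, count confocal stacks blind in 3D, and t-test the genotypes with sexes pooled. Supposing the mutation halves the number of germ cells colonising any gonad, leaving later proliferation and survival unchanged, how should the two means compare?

Germ cell nuclear antigen marks the nuclei of germ cells in both sexes once they have entered the gonad, so counting stained nuclei through a whole confocal stack gives the total per gonad. At E12.5, that total reflects the number of founders multiplied by their net expansion since arrival. If proliferation and survival are unchanged, half as many founders give half as many descendants.

Pooling the sexes could distort this comparison if males and females had very different counts and the genotypes had very different sex ratios. Neither applies here. Germ cells in both sexes are still dividing at E12.5, with meiotic entry and male mitotic arrest largely still to come, so their numbers are broadly similar. The groups are also nearly balanced, at 60% and 50% male. Even if males had 30% more germ cells than females, the mutant mean would be 0.5 × 1.18 and the wild-type mean 1.15, in units of the wild-type female count. That moves the ratio from 0.50 to only about 0.51, so pooling could neither create nor hide a twofold difference.

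The mutant mean should therefore be about half the wild-type mean. With ten embryos per genotype, each contributing one value, and embryo-to-embryo variation of roughly 20 to 30%, the t-test should detect that reduction comfortably.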